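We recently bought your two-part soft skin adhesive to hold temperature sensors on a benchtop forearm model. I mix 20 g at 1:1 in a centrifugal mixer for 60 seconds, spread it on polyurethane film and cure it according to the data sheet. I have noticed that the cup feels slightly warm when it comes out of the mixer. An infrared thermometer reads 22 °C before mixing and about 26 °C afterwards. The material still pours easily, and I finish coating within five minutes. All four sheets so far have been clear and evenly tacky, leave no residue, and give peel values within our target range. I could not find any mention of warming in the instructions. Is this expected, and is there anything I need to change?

Yes, slight warming is expected, and you don't need to change anything. A centrifugal mixer heats viscous material through shear, and 4 °C in 60 seconds is unremarkable. The curing reaction contributes very little at this stage. Your clear, evenly tacky sheets, clean removal and on-target peel all indicate good mixing and cure.

Warmth does shorten working time, so keep these points in mind if your routine changes:

- Larger batches and longer or faster mixing can run warmer. If the adhesive starts thickening before you finish coating, use two 30-second cycles with a cooling pause between them.
- A hot room has a similar effect, so coat promptly in summer.

Note 26 °C in your procedure as a typical reading after mixing, and carry on as you are.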